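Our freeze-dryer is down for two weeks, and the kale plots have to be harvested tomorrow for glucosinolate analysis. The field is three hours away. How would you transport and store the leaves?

Freeze the leaves in liquid nitrogen at the field, transport them on dry ice and store them at −80 °C, where they'll easily keep for two weeks. Avoid bruising or thawing, which lets myrosinase destroy glucosinolates.

Freeze them immediately in prelabeled foil packets. Without nitrogen, bury thin packets in crushed dry ice, allowing 10 to 15 kg per cooler. Carry either refrigerant in vented containers outside the passenger compartment.

If neither is available, bring whole leaves back chilled, without touching the ice packs, and flash freeze them on arrival. Treat every plot alike.

Load them still frozen into the precooled dryer. Should the repair drag on, grind under liquid nitrogen and extract directly in 70% methanol at 75 °C, using a separate subsample for dry weight.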